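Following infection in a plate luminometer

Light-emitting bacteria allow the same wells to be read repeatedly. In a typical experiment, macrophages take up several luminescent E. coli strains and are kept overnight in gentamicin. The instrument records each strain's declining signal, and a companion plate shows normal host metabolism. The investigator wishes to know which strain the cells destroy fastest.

Light also fades when bacteria emerge alive and meet the antibiotic, even in cultures whose overall metabolism looks healthy. To measure this loss, wash parallel wells twice and give them drug-free medium for about two hours. Plate all the medium (S) and the cell lysate (L). Where S/(S+L) is high, fading cannot be attributed to macrophage killing alone.

Extracellular division inflates S, and turbidity can miss its onset. Watch each strain in the assay medium under a microscope, and shorten the collection period if it divides within that time.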